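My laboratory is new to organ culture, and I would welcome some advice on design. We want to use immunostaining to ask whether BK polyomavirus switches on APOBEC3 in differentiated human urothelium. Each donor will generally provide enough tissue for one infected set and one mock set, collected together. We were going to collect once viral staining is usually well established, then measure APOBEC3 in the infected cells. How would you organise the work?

Staining patterns in this tissue develop in stages over several weeks. Large T antigen and VP1 come first and may be extensive by day 14, when APOBEC3 is still confined to the odd site where a cell is being expelled. By about day 21, lytic changes are evident, the epithelium is isolating and ejecting infected cells, and APOBEC3 is widespread around them. Collecting when viral staining is first established would put you roughly one to two weeks ahead of the response, so I would organise things this way.

1. **Schedule fixation for about day 21.** Treat infected and mock sets alike. No refinement in staining can make up for tissue that has yet to respond. Do not worry about running out of infected cells, as many persist. When a donor is generous, take an extra set on day 14.
2. **Verify that infection is advanced.** Find nuclear inclusions, nuclei that are dissolving and VP1-positive cells exiting apically, with preserved epithelium around them.
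3. **Sample through the block.** Induction occurs in scattered foci, so stain multiple levels for APOBEC3 alongside either viral protein.
4. **Widen your scoring.** Most APOBEC3-positive cells show no viral antigen. Measure infected cells, their unstained neighbours and faraway cells as three classes, each relative to mock.
5. **Run two APOBEC3 antibodies.** Use one against A/B/G and one specific for A. Reactivity with the first alone hints at APOBEC3B but cannot establish it.
6. **Review each donor before starting another.** Delay the harvest if you get viral antigen without extrusion or APOBEC3, so long as mock tissue stays in good condition. Bring it forward if most of the epithelium is lost. An absence of signal counts only with advanced foci and a successful positive control.

Take that last step seriously, because the schedule rests on sparse, descriptive evidence and progression may differ between donors by weeks. It should not be carried over to dividing cells, kidney cells or RNA measurements.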